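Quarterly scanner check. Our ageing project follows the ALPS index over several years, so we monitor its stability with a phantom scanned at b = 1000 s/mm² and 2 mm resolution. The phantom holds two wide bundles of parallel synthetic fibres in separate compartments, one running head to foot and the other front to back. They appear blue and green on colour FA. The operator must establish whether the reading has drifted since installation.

1. Consider what the voxels contain. In brain, hidden left–right fibres inflate ALPS despite pure colour, which warrants masking λ2/λ3 above about 1.8. Each compartment here holds one fibre direction, so ordinary colour FA is sufficient.
2. Confirm the phantom's alignment, because tilt changes the diffusivities along the scanner axes.
3. Centre a 2 × 2 voxel region in each bundle, since edge voxels include surrounding material.
4. Compute (Dxx,blue + Dxx,green)/(Dyy,blue + Dzz,green) as usual, and compare it with the baseline range to detect drift.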